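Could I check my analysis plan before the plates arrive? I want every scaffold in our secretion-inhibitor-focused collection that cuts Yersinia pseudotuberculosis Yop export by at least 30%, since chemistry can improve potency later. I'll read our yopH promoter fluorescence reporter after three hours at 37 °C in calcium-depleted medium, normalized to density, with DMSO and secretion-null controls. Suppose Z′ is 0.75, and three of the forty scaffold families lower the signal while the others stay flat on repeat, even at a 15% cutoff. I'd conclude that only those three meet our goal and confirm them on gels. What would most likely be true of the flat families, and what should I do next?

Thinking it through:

The goal concerns export, but the reporter measures expression. What links them? In low calcium, the bacteria export negative regulators, including LcrQ, and yop expression rises. A complete block keeps those regulators inside. That is why the secretion-null control goes dim.

Would a 30% block dim it proportionally? I doubt it. The bacteria keep pumping out their own repressor throughout the incubation. A system running at 70% may still push it below the level needed for repression. The promoter would then turn fully on, perhaps slightly late. Three hours of accumulated fluorescence could hide that delay. Export could remain reduced while the signal looks normal.

Does a Z′ of 0.75 reassure me? Only about separating full secretion from none. It says nothing about the curve between them. Do repeats or a 15% cutoff help? They address noise, but cannot recover a difference that the feedback has erased. A compound that impairs effector export while sparing regulator export could also be missed.

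Could growth explain the pattern? Secreting Yersinia slow their growth in low calcium, so inhibitors can raise density. Your normalization handles much of that. Could quenching or toxicity create the three hits? Possibly, and your follow-up should help sort those out. But gels on hits alone can never reveal a missed family.

So what are the flat families? They probably lack strong blockers at this concentration. Many may be inactive. In a collection focused on secretion, though, I think it likely that some cut export by 30% or more. I cannot say how many.

I would measure secreted Yops directly for representatives of all forty families, which is manageable on gels. Normalize loading to culture density, and include a dilution series of DMSO supernatant to show that you can resolve a 30% drop. Choose scaffolds from those measurements.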